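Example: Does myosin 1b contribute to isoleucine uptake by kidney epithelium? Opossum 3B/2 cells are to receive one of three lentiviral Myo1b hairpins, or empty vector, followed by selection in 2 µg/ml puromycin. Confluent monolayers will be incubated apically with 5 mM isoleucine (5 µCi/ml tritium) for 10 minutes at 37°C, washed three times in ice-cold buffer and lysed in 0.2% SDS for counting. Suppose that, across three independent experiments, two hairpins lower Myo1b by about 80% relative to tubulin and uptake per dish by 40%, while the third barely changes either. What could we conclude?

We first ask whether the fall in uptake follows the loss of Myo1b or merely the treatment used to remove it. All the cultures have undergone lentiviral infection and puromycin selection, so those stresses are shared. The third hairpin adds a useful comparison, because those cells carry a hairpin construct yet retain both Myo1b and normal uptake. Any one hairpin might silence an unintended gene, but two different sequences are unlikely to share an off-target effect that gives the same result.

Next we consider the denominator. Uptake is expressed per dish, so could the knockdown dishes simply contain less epithelium? To account for the result, they would need to have lost roughly two-fifths of their absorbing area. That would matter in sparse cultures growing at different rates, but these monolayers are assayed at confluence and cover the same area. Modest differences in cell packing are possible, but they are an unlikely source of so large a fall. Uptake per dish is therefore a reasonable measure of uptake per area of epithelium.

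The assay itself treats all groups alike. The three cold washes remove extracellular label while slowing efflux, and any small residue common to all dishes would slightly understate the percentage decrease. The remaining 60% of uptake is unsurprising, since about a fifth of the Myo1b persists and some transport may not depend on it. The measurement does not distinguish among fewer transporters at the apical membrane, lower transporter activity and an altered brush border, any of which could be how a myosin influences uptake.

We can conclude that **Myo1b contributes to apical isoleucine uptake in these kidney epithelial cells**, with about 80% depletion reducing uptake by about 40% under the conditions tested.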